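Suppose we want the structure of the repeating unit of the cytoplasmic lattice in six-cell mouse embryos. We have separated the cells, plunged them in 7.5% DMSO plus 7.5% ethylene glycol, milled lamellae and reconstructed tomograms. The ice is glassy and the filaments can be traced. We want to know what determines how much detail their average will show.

These images arise because protein scatters electrons differently from solvent. Alignment relies on that difference, and cryoprotectant shrinks it. Below a threshold dose, ice crystallizes. Above it, ice stays glassy while contrast keeps falling. The best dose is therefore the lowest that reliably vitrifies, and finding it requires stepping downward. Smaller specimens cool faster, so isolated 6/8-cell blastomeres need only 2.33% of each agent, about a third of the whole-embryo dose, although 1.75% is too little. The resulting gain remains unquantified, so compare doses at equal thickness and defocus.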